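Dear student,

An environmental analyst naturally assumes that extraction merely moves a pollutant out of sediment. Yet accelerated solvent extraction promotes the conversion of one brominated compound, probably by rearrangement, into a form that elutes earlier. Anyone measuring only the usual peak finds too little.

A peptide chemist likewise trusts a labelling reagent just to attach its label. Impurities in certain isotopic tags also modify side chains, and the missing peptide gets credited to an enzyme. Both workers have changed their molecule by handling it. Now to your plan.

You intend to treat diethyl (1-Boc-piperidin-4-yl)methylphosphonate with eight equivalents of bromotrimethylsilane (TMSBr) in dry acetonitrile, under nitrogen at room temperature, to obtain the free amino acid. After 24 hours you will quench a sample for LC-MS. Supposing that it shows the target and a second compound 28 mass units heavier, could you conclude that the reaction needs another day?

Your treatment also offers room for an unplanned reaction. It generates ethyl bromide, which resembles the tag impurity, and exposes an amine, which resembles the vulnerable side chain. Their product, the N-ethyl amine, weighs exactly what the monoethyl ester does. You could therefore mistake lost product for unfinished product, and lose more by waiting. Nor can you add the peaks together as the analyst does, since you need one pure substance.

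Ethylation can proceed at room temperature with no base present. Desalt a sample and look at its methylene protons, near 3.2 ppm for N-ethyl and 3.9 for O-ethyl. Better still, intercept the ethyl bromide by putting in 3-mercaptopropyl silica together with triethylamine before the TMSBr. Try three to four equivalents of thiol, six of base and only five of TMSBr on a small portion, and filter as soon as deprotection is complete.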